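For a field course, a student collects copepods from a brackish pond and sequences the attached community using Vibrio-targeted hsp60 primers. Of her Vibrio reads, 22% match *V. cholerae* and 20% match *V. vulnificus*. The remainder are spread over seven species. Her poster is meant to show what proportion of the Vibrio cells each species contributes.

**How should she interpret those two percentages?** Both are probably overestimates, and each species may be nearer a tenth of the cells. Evidence is limited, and other primers could behave differently.

**Why might this happen?** Both species carry hsp60 on each of two chromosomes. Primer affinity may also contribute, so halving is no calibration.

**How can she do better?** She should process an even mixture of counted cells identically, calculate each efficiency as read share divided by cell share, divide her pond shares by those efficiencies, and rescale to 100%. Uneven mixtures then test the correction.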